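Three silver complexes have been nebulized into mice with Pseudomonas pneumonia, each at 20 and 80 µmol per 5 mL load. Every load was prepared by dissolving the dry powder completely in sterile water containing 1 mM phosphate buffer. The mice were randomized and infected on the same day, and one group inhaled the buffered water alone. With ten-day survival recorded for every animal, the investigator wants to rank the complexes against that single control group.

Write the survival probability for compound c at dose d in vehicle v as

S(c, d, v) = S₀(v) + E(c, d) + I(c, d, v).

Here S₀ is infected sham survival, E is the drug's benefit in the aqueous vehicle, and I is any change in that benefit caused by a cosolvent. Subtracting the matching sham removes S₀ but leaves E + I.

That remainder matters when poorly soluble candidates lead someone to put a whole panel in DMSO. Limited evidence suggests that I can then cancel most of a soluble silver compound's high-dose benefit. Separating the terms would require water arms, DMSO bridging arms and a sham for each vehicle.

In this case, every powder dissolved directly in the same buffered water that the control inhaled. There is no cosolvent, so I is zero and

E(c, d) = treated survival − sham survival.

The single control is therefore sufficient. Calculate this difference and its confidence interval for all six treated arms, compare the survival curves, and rank the complexes at each dose as planned, allowing for sampling uncertainty.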